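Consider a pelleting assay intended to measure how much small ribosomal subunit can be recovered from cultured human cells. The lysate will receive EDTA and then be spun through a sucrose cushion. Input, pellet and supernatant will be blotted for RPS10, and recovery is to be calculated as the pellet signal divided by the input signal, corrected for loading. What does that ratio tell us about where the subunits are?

A pellet band arises when a protein rides through the cushion on something heavy. Neglecting aggregates, and starting with fully assembled protein, we can write:

Share of marker pelleted = share of subunits pelleted × share of those subunits retaining the marker.

The proposed ratio measures recovery only if the last term is near one. Yet in HeLa lysate with 30 mM EDTA, RPS10 is undetectable in the 40S peak on gradients and columns. If it behaves likewise here, a pellet full of subunits could blot blank. Cushions and other cell lines need their own check.

The subunit term must therefore come from the particle's RNA:

Small-subunit recovery = 18S rRNA in the pellet ÷ 18S rRNA in the input, corrected for loading.

Spin matched treated and untreated samples, keeping pellet, cushion and supernatant. Extract RNA and protein from each, and verify that neither is degraded. Confirm dissociation on a gradient, and measure each condition separately, since EDTA-dissociated subunits sediment more slowly.

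Report recovery from 18S rRNA, and let a protein stand in only after it has partitioned the same way.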